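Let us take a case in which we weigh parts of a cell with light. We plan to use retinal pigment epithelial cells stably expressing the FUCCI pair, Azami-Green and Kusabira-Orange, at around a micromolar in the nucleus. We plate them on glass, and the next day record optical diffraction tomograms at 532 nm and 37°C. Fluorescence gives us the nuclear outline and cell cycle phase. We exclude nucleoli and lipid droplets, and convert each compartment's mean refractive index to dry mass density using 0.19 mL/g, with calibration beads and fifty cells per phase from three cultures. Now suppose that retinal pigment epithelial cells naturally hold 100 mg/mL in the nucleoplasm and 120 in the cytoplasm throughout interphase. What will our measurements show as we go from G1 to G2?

Tomography measures how much each part of the cell delays light, and the refractive index rises above that of the medium in proportion to dry mass concentration. At 0.19 mL/g, we expect an excess of 0.0190 for 100 mg/mL and 0.0228 for 120 mg/mL, a gap of 0.0038.

Our reporters are proteins too, and they alternate through the cycle, so we might ask whether they disturb the comparison. One micromolar of a fusion protein of roughly 40 kDa is about 0.04 mg/mL, which adds less than 0.00001 to the index. That is around five hundred times smaller than the gap, and absorption at 532 nm is also negligible at this concentration.

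We will therefore measure about 100 mg/mL in the nucleoplasm and 120 mg/mL in the cytoplasm in G1, S and G2 alike, with some scatter between cells. In a medium of index 1.337, those correspond to about 1.356 and 1.360. As the cells grow, we will see mass and volume rise together, while the nucleoplasm stays about 83% as dense as the cytoplasm.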